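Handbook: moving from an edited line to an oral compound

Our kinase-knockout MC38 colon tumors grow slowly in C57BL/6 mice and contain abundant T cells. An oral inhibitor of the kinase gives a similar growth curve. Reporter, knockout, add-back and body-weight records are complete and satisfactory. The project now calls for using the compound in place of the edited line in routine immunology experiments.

1. List the compound's other activities. Oral dosing exposes marrow and leukocytes, so a drug can pass the recorded controls while depleting the cells that deletion recruits.
2. Set up knockout, parental, drug and vehicle groups in both normal and Rag2-deficient hosts. This matters most, because matching curves can conceal different mechanisms.
3. Calculate R = mean intervention volume / mean control volume in each host, and test the intervention-by-host interaction on log volumes. If R nears 1 only in deficient hosts, adaptive immunity is required. Equally low values leave direct or innate effects open.
4. Count CD45+ cells and subsets per milligram near day five, then repeat later. Early harvests limit confounding by size.
5. If counts decline, sample blood, spleen and dosed knockout tumors, where losses indicate action beyond the cancer cell's kinase.
6. Approve substitution only when host dependence and infiltration direction both agree. Otherwise, rest mechanistic claims on the knockout and try another compound.

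Findings vary among laboratories, so verify each compound in each model.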